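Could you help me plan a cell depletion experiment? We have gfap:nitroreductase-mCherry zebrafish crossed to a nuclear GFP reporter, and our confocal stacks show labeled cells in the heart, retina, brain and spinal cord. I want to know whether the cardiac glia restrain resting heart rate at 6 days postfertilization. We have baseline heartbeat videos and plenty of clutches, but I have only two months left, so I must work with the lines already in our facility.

Inject metronidazole into the caudal vein between days 3 and 5, and give siblings matched vehicle. A bath would also kill central glia, confounding any change in heart rate.

Averaged over the body, the dose is diluted roughly a hundredfold and looks useless. However, this vein drains to the heart, which meets the bolus before it disperses. The drug can enter nervous tissue, but too little may arrive to kill. This explanation is unmeasured, yet injection can deplete cardiac cells without detectable retinal loss.

Pilot several doses, given once or daily, with about eight larvae per group. On day 6, count nuclei and measure background-subtracted mCherry in heart and retina. For each, loss is 1 − treated mean / vehicle mean. Keep the lowest exposure that depletes the heart, and reduce it if both organs dim.

Evidence for sparing is thin, so add larvae to test whether the retinal confidence interval excludes unacceptable loss, and inspect the brain and spinal cord. Finally, confirm any rate change by laser ablation of cardiac glia, with its own control.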